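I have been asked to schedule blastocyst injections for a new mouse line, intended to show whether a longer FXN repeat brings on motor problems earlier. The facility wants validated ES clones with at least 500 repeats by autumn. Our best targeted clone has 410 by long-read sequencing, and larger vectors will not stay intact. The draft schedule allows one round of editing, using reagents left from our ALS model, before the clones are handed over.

This tract is an FXN triplet, and those reagents were chosen for another project. If they are C9orf72-style nickase reagents, I could reach autumn with nothing to inject. I will use wild-type Cas9 ribonucleoprotein to make one double-strand break about 15 bp outside the repeat. Most clones should stay at 410, with around 3% gaining a hundred or two, so I will screen 300 by PCR and verify candidates with long reads. The estimate is shaky and labs disagree, so I will confirm expansions in our own cells before booking injections.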